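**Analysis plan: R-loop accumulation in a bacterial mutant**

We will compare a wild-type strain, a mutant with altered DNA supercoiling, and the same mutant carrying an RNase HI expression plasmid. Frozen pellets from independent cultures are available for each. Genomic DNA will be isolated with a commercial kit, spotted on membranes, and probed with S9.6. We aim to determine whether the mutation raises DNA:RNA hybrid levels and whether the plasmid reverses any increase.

**Primary outcome.** For each preparation, we will calculate:

Hybrid signal = intensity after RNase III − intensity after RNase III plus RNase H.

**Rationale.** Untreated intensity is unsuitable because S9.6 also recognizes double-stranded RNA, which the kit's RNase A may leave intact. This RNA can be most abundant in an R-loop-prone mutant and scarcer with extra RNase HI. Even a reproducible rescue could therefore reflect RNA contamination. RNase III removes that material, and RNase H then identifies the hybrid component.

**Steps.**

1. We will extract all pellets identically, using half the usual RNase A because it can also attack hybrids.
2. From every preparation, we will place three 300 ng aliquots in RNase III buffer.
3. The first will receive about 2 units of RNase III, the second the same amount plus RNase H, and the third no enzyme. All will be held at 37°C for three hours.
4. Following phenol/chloroform extraction and ethanol precipitation, we will spot half of each aliquot on one membrane, probe it, and measure an unsaturated image.
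5. We will require the second spot to be almost blank. Otherwise, we will repeat with more enzyme or a longer incubation. Residual signal will never count as hybrid.
6. We will subtract the second spot from the first and compare these differences among strains, treating cultures as replicates. Wild type will not serve as a common background, since contamination varies by strain.
7. We will subtract the first spot from the third to estimate the double-stranded RNA contribution. Its size in bacteria is poorly documented and must be checked in our own material.

**Interpretation.** A larger difference in the mutant will indicate hybrid accumulation, with plasmid rescue then providing support. Finding contamination will not imply that hybrids are absent. Conclusions will be semiquantitative and restricted to hybrids that survive extraction, so blank spots will not exclude rare or transient R-loops.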